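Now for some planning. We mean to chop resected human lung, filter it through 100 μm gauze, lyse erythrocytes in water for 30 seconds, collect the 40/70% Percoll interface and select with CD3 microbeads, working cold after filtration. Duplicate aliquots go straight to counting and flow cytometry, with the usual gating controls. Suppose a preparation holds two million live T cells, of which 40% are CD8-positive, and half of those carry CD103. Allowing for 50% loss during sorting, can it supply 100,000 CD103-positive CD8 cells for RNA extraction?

Starting from two million live T cells, I get 800,000 CD8-positive cells, of which 400,000 carry CD103. Losing half during sorting leaves 200,000.

Could the Percoll gradient or CD3 beads favour certain subsets? They could, as could chopping without digestion, which may leave some resident cells in the tissue. That would matter if I were estimating frequencies in the intact lung. Here, though, the count and percentages describe the finished preparation, so any such bias is already included. Bead binding might also start some signalling, but cold handling and immediate analysis leave little opportunity for CD103 to change, since its induction takes many hours to days.

I also wonder about the water lysis. Lymphocytes generally tolerate 30 seconds if isotonicity is promptly restored, and cells killed outright are already excluded from the live count. Delayed damage would have to push the total subsequent loss from 50% to beyond 75% to cause a shortfall, which seems unlikely with a prompt, cold sort.

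So yes, I expect about 200,000 CD103-positive CD8 cells, twice the number needed. I would keep them cold and transfer them promptly into RNA lysis buffer.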